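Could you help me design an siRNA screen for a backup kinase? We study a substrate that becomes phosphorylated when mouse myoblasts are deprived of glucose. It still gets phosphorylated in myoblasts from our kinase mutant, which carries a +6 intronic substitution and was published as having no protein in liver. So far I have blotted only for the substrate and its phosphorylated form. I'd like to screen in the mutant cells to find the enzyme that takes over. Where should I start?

The usual approach is to accept the published null and attribute any remaining phosphorylation to another enzyme, but absence in liver does not establish absence in myoblasts. A +6 change leaves the coding exons intact and may allow productive splicing. Assume the original kinase is still present until you have checked, or you could screen for a backup that does not exist.

First, obtain myoblasts with a validated deletion of the kinase. Run them beside wild-type and +6 cells, both fed and glucose-deprived. Probe for the total kinase, and use parallel membranes for the substrate and its phosphorylated form. A kinase band in wild-type and +6 cells that vanishes in the deletion means your mutant retains protein, although it does not prove that the protein is active.

Then let the deletion decide the project. If substrate phosphorylation disappears there, residual kinase is the likely explanation for your observation, and I would hold off on the screen. If it persists, you have grounds to seek another enzyme, and you should screen in the deletion cells.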